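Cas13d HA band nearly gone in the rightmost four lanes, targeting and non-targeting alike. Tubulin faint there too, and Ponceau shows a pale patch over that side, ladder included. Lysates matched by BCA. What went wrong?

This is almost certainly uneven transfer. The ladder is pale too, which neither your lysates nor Cas13d expression could explain. The likely causes, in order, are:

1. A trapped bubble or poor contact, especially if the patch is rounded or sharply edged. Assemble the sandwich wet and roll each layer.
2. Uneven pressure, if the signal fades toward one side. Replace flattened sponges and check that the cassette closes snugly.
3. Incomplete wetting or partial drying. Wet PVDF in methanol for 30 seconds (buffer alone for nitrocellulose), equilibrate for five minutes, and make sure buffer covers the whole sandwich in a tank transfer.

If you still have the gel, stain it with Coomassie. Extra protein remaining under the patch confirms poor transfer, although an empty gel doesn't exclude it.

Rerun the same lysates with fresh transfer buffer, alternating targeting and non-targeting samples, and check Ponceau before blocking. Mark the membrane's orientation, so that if the patch returns in the same place you know to try another cassette or transfer unit.

Don't quantify those four lanes by normalizing to tubulin, since transfer losses vary with protein size.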